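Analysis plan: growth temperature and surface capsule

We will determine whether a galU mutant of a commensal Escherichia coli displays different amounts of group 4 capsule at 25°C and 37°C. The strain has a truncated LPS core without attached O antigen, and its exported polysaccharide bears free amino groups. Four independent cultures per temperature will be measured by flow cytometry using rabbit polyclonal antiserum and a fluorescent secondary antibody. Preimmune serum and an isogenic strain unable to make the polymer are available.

The primary comparison will use cells fixed before their first wash. Unfixed cells of this type can stain faintly and inconsistently, so an apparent temperature effect could reflect capsule lost in handling. We will not omit fixation merely to protect amino groups. Polyclonal recognition can withstand formaldehyde, which probably uses those groups to tether chains to each other and to surface proteins.

**Preparation.** Overnight cultures will be diluted to OD600 0.05 and harvested at 0.5, roughly 2.5 × 10^8 cells/mL. After one gentle spin, cells will go directly into PBS with 0.5% formalin (about 0.2% formaldehyde) at 2 × 10^7 cells/mL and be agitated overnight at room temperature. Tris, glycine and BSA will be excluded because they consume fixative.

**Staining.** Fixative will be washed out and antiserum applied for one hour at 4°C. A titration from 1:500 to 1:10,000 will identify the dilution giving the best separation from polymer-negative cells. Samples will be washed in PBS with 1% BSA, incubated with secondary antibody for one hour on ice, washed, post-fixed in 4% formalin in PBS for 20 minutes on ice, and acquired.

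**Outcome.** Each culture will contribute its mean fluorescence minus that of its secondary-only control. We will report the difference between temperatures with a confidence interval.

**Validation.** Beforehand, several independent cultures will be split for live and fixed staining, with the negative strain and preimmune serum in both arms. Fixation will be retained if specific signal becomes stronger and steadier while controls remain negative. A decrease will prompt shorter fixation. Dot blots of washes will assess shedding, and exclusion of an antibody against a periplasmic protein will check that the signal is external.

**Limitations.** Support comes from a single polymer and polyclonal serum. The mechanism is inferred, and neither an optimal fixation time nor a live-to-fixed conversion factor is established.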